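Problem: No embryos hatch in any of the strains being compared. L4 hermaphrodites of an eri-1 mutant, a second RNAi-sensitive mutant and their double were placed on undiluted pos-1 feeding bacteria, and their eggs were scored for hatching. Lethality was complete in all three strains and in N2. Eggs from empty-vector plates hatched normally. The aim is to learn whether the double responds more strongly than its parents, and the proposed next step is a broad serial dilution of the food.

Solution: Proceed with the broad series. Closely spaced mixtures above 50% are called for when a clone works poorly in wild type and only just produces a full phenotype in a sensitive mutant, so that one twofold step can erase the response. Here N2 also loses every embryo. The clone is potent, and the mutants may need far less of it before any eggs hatch.

Bring the pos-1 and empty-vector cultures to the same density. Prepare 100%, 50%, 25%, 10%, 3% and 1% RNAi culture by volume, and seed equal amounts. Test the single mutants, extending the series if lethality is still high at the bottom. Add intermediate mixtures wherever hatching begins, and select the strongest one that leaves the more sensitive single with roughly 5–20% dead embryos.

Compare the double with both parents at that dose on one batch of plates. Keep maternal age and feeding time constant, and include vector-only plates for each genotype. Check any apparent enhancement with a second, inherently weak clone.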